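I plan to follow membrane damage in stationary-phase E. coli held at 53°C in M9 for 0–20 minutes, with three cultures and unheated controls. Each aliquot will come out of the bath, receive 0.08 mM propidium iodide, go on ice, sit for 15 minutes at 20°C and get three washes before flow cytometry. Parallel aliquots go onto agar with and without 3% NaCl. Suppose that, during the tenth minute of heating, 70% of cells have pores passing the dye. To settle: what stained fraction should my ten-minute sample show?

Propidium iodide enters a cell only while there is an open route through its membrane, and it then stays bound to nucleic acids through the washes. Staining therefore records permeability during the time the dye is present. A pore that closed before the dye arrived leaves no signal.

That timing matters at 53°C, because part of the leakiness comes from the membrane being hot and disordered. Lipids can repack within seconds of cooling, without growth or new protein synthesis. Here the dye is added after the aliquot leaves the bath, and the aliquot goes straight onto ice, so almost all of the staining takes place in cooled cells. The 15 minutes at 20°C will label cells that remain leaky, but cannot reveal those that have resealed.

The ten-minute sample should therefore show less than 70% stained, possibly much less. The exact figure depends on how many cells reseal, which cannot be calculated from these conditions. Unheated controls will not reveal the shortfall, and the salted plates measure a different property, the ability of survivors to grow under salt stress.

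To capture the damage, add the dye before heating and keep it present in the bath, with unheated cells exposed for the same time. That should give about 70%, or somewhat more if other cells opened and closed earlier. Keep a parallel aliquot stained after cooling, since the gap between the two estimates the fraction that resealed.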